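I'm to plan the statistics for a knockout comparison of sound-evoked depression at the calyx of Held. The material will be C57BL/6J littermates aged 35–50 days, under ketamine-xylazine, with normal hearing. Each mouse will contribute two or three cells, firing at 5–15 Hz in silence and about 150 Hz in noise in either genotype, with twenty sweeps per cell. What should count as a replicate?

Replication is pointless if the ratio can't move, and I am dividing by a baseline that contains some of the stimulus. A large background supply hides additions, much as gut microbes probably hide a mutation's effect on the immune signal IL-18 by inducing it themselves. At the calyx this takes fast spontaneous firing: hybrids near 60 Hz are probably depressed before any sound.

But all my cells will be under 20 Hz, in young C57BL/6J, where wild types depress by about 40%. That leaves ample range, so the ordinary analysis stands. I'll average sweeps within cells, normalise to pre-sound strength, and treat the mouse as the replicate, with cells nested inside it.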